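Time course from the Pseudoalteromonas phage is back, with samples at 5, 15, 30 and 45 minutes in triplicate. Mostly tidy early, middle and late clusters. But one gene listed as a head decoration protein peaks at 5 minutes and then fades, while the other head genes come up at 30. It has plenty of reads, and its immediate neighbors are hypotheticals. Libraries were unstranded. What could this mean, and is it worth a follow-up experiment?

My best bet is that it's a true early gene with the wrong name. Decoration proteins are small and often annotated from weak similarity, and its neighbors give no support for a head function. Even a strong match can mislead, because a misnamed database family passes its label to every relative. It deserves an afternoon of checks before any bench work.

1. Check the label with HHpred against PDB and a predicted structure in Foldseek, and see whether the head module already has a decoration gene. A weak hit or a generic Ig-like fold, especially outside that module, would justify calling it hypothetical. Give it a new putative function only if a match covering most of the protein and the wider gene neighborhood agree.
2. Check the coverage. Unstranded counts could come from an early antisense transcript or readthrough from a neighbor. Look for signal continuing across the gene boundaries, and note the neighbors' orientation and timing.
3. Check the normalization. A steadily expressed gene can seem to fade as late transcripts take over, so compare against both total and phage-only reads.

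If the label holds up or the strand remains unclear, run strand-specific RT-qPCR on leftover 5 and 30 minute RNA, with tagged primers, no-RT controls and the major capsid gene for comparison. Antisense signal would explain the pattern without any early decoration protein.

If it is sense transcription and the structural match to a decoration protein is convincing, mass spectrometry of purified virions is worthwhile. A decoration protein should be abundant there, and finding it would make the early expression interesting. Otherwise, correct the annotation, recording the old label and your evidence, and move on.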